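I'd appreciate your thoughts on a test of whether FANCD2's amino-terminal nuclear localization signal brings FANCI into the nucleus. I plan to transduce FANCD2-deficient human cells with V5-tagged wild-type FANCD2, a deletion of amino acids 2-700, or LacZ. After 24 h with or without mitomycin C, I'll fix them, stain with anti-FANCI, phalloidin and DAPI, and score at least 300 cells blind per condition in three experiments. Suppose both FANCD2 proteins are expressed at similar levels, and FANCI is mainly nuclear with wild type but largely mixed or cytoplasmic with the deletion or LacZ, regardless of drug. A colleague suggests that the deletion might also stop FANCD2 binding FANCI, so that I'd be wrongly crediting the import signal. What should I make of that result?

The useful comparison is between the size of the signal and the size of the deletion. Human FANCD2 has about 1,450 residues, and its amino-terminal import signal lies within roughly the first 60. Removing residues 2–700 takes away nearly half the protein, more than ten times what is needed to remove the signal.

That extra material matters. FANCD2 and FANCI are long helical solenoids that pair through an extended interface involving much of their amino-terminal portions. The deletion removes a large part of that surface, along with the monoubiquitination site at lysine 561, and may disturb the folding of what remains. Loss of binding is therefore likely. Similar expression shows only that the fragment is present.

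The two explanations then predict the same picture. A FANCD2 that binds FANCI but cannot enter the nucleus leaves FANCI mixed or cytoplasmic, and so does one that cannot bind FANCI at all, which is effectively the LacZ condition. Wild-type FANCD2 could even retain or stabilize FANCI that entered by its own import signal. Mitomycin C does not separate these possibilities, since each can operate without damage.

The colleague's objection holds. The result shows that FANCD2 promotes nuclear accumulation of FANCI and that something within residues 2–700 is required, but it cannot credit the import signal. The better test is a small deletion, roughly residues 2–58, or substitutions in its basic residues, with V5 staining to confirm that the mutant is cytoplasmic and co-immunoprecipitation to confirm that it still binds FANCI. If FANCI is mislocalized with that mutant, and adding a heterologous signal such as the SV40 one returns both proteins to the nucleus, the import explanation is well supported.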